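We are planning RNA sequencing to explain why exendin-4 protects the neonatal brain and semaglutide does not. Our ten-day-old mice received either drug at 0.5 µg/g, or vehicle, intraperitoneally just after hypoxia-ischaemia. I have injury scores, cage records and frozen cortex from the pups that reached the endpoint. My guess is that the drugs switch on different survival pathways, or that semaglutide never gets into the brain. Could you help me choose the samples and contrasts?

Hold the sequencing until you know what happened to blood glucose. At your dose, semaglutide can make injured pups hypoglycaemic from about half an hour to a day or more, and some may die, whereas exendin-4 can protect without doing so. Since low glucose aggravates injury, semaglutide's benefit may be hidden. Your gene list could then reflect glucose deprivation and which pups survived. I would work in this order.

1. Count deaths per group in the cage records. If they were entered as maximum scores, also analyse survivors alone.

2. In newly injured pups, measure glucose for both drugs and vehicle before dosing, then at 30 minutes, 2 hours and 24 hours. This matters most, and uninjured animals cannot substitute.

3. Treat any fall with oral glucose, beginning at 2 mg/g. Use repeat readings to decide on further supplements.

4. Titrate the drugs independently. Cover roughly 0.1–0.5 µg/g of semaglutide as single injections, including 0.25 µg/g. You want protection with normal glucose and no added mortality. Simply injecting subcutaneously will not reliably prevent hypoglycaemia.

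5. Examine your brain entry idea by assaying brain cAMP at 30 minutes. The marker is indirect, but either drug can raise it in uninjured pups, so don't assume that semaglutide fails to act there.

6. Set up six groups: vehicle, your original semaglutide dose and the lower dose, each with and without glucose. Masking is supported if supplementation restores protection at the original dose relative to supplemented vehicle.

7. Record temperatures after reunion with the dam, since drug-induced cooling could exaggerate protection.

The evidence for this explanation is sparse and does not separate dose reduction from glucose support, which is why you need all six groups. If glucose proves normal, look at exposure, timing and power. Otherwise, sequence fresh tissue from tolerated regimens, contrasting each with a vehicle group given the same support. You may find that both drugs protect.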